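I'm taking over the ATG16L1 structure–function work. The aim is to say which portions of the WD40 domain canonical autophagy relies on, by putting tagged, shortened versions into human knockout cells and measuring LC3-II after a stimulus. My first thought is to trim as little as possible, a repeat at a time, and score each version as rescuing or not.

Trimming less isn't gentler here. In reconstituted HeLa knockouts, one missing repeat essentially abolishes canonical lipidation. With the domain gone altogether, lipidation occurs, but induction lags by hours and basal turnover falls. A yes-or-no score would hide those defects.

Other labs' results are mixed, so I'll check in my cells, running full-length and domain-free controls beside every repeat mutant through a 12-hour starvation series and a basal turnover assay. I expect slow rescue from the domain-free version. If I get it, I won't label any repeat essential just because its deletion fails.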